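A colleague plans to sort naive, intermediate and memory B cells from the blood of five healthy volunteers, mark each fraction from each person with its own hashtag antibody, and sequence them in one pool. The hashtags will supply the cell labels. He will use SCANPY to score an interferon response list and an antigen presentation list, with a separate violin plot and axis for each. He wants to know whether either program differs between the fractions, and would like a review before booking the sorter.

The thing to check in a plan like this is whether one signature's score is ever ranked against another's. SCANPY takes its controls from expression bins, and in blood cells the wide top bin leaves abundant markers badly matched. Each list gains an offset of its own. When B cells are named after their highest score, this can put naive, intermediate and memory cells all under the memory label. That use would call for Adjusted Neighborhood Scoring, with controls matched to each marker's average expression.

Here, identity comes from the sorter by way of the hashtags, and each program is compared only with itself. An offset shared across one signature moves all the violins in its panel together and cancels when one fraction is subtracted from another. It has no way to change a label.

He can therefore follow the routine workflow. First, he should check sort purity, demultiplex the hashtags, and remove doublets and low-quality cells. He should then normalize and log-transform the counts in a single object. Next, he should run `score_genes` once per list on that whole object, so every fraction is measured against the same control genes. He can then draw the two panels, grouped by sorted fraction. Finally, he should average each score within each volunteer and fraction, and compare fractions with a paired analysis, because the five people are the independent replicates.

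The figure will support statements about whether memory cells have a higher interferon score than naive cells. It won't say whether antigen presentation is stronger than the interferon response, and his separate axes make no such claim.

I recommend approving the plan with ordinary SCANPY scoring and booking the sorter.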